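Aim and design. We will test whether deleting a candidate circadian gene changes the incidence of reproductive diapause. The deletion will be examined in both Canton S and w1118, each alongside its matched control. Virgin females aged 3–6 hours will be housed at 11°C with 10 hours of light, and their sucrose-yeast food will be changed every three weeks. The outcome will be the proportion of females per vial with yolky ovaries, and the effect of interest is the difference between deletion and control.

Comparing genotypes on one arbitrary date is customary, but can confuse shifted timing with altered incidence. Canton S arrest is transient: yolk incidence is roughly 50% at weeks 1–2, under 10% at week 3, 50% at weeks 6–9 and 70% at week 12. There is no dip in w1118, and its dilp5 and dilp2-3 mutants stay more arrested.

We will first score every genotype blind at weeks 1, 2, 3, 6, 9 and 12, using at least four vials each time. Those curves will fix each background's endpoint, and we will compare deletion and control in a fresh cohort.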